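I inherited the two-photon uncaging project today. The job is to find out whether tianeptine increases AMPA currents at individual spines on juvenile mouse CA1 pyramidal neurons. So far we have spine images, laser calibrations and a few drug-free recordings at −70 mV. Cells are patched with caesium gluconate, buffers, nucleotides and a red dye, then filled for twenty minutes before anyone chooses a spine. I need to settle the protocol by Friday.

Those twenty minutes bother me. While dye diffuses in, native polyamines diffuse out. They restrain calcium-permeable AMPA receptors even at −70 mV, so my currents could grow before I measure anything. Tianeptine, like δ agonists, seems to lift that same restraint, independently of GABA-A inhibition. Delivering glutamate by laser won't protect me from a false negative.

I'll put 100 µM spermine in the dye solution. To follow the filling period, I'll evoke EPSCs electrically from break-in, with GABA-A and NMDA receptors blocked. Mean amplitude at 10–15 minutes divided by that in the first 30 seconds should be near one. Then I'll take an uncaging baseline, apply 50 µM tianeptine and revisit the spines after 10–20 minutes.

Not every lab sees this behaviour, so I need alternating cells without spermine to check that it applies to our spines.

Should we try DAMGO later, I'll also want field recordings with inhibition intact and blocked. Direct µ enhancement is contested, because some agonists only disinhibit even in undialysed tissue.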